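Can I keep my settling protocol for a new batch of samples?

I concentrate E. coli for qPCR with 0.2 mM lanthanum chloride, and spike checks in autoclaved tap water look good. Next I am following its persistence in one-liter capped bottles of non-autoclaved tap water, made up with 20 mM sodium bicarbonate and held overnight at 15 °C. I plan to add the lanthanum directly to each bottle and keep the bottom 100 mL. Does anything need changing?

Your bottles already contain 20 mM sodium bicarbonate, so go ahead as planned. Lanthanum can fail to concentrate bacteria when a protocol moves from autoclaved water to plain, fresh tap water, probably for lack of alkalinity. The remedy is to supply that very amount of bicarbonate before the lanthanum, which your setup does anyway. You need neither a second dose nor fine pH adjustment. Add your lanthanum, mix for 20 minutes, settle for 60, and homogenize the bottom 100 mL before sampling. Keep your usual E. coli spike control, since capture is species dependent.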